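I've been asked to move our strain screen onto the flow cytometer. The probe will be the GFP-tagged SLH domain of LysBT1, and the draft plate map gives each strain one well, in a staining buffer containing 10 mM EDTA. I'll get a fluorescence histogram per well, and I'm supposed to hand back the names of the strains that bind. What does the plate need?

It needs EDTA-free wells too. This probe labels untreated E. coli BL21(DE3) and Geobacillus stearothermophilus but neither in 10 mM EDTA, and changing the detector won't restore missing label. Other strains could drop out likewise. I can't say whether EDTA pulls off the ligand or takes away cations, which might only be bridging nonspecifically, but my layout is the same either way. I'll give every strain a treated and an untreated well, hold the gain constant, include GFP-only and native-host controls, and report labeling in either well.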